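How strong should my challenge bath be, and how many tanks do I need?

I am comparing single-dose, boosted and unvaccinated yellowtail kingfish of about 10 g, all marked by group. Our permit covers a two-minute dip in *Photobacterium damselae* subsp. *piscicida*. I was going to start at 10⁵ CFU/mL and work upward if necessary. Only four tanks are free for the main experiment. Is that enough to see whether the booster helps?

Working upward probably won't get you there. You can reach 10⁷ CFU/mL and still have most controls alive, with no orderly dose response, apparently because the bacterium struggles to cross unbroken skin.

Amend your permit to allow one 1–2 mm scalpel nick on the tail, made under anesthesia by a blinded operator right before the dip. That should make deaths dose-dependent. It hasn't been widely validated, so check it three weeks ahead on nicked and intact unvaccinated fish at 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL, with about 20 nicked fish per dose in two tanks. Use whichever dose kills 60–80%, probably one of the top two.

Four tanks are workable because your groups can live together, as fish without injuries rarely pick this up from tankmates. Stock three tanks with equal numbers from each group, plus some nicked fish dipped in sterile seawater. Keep more of those sham fish in the fourth, on separate water, to distinguish spread from handling deaths.

Score each schedule as 100 × (1 − vaccinated mortality/control mortality), remembering that a nick can conceal protection at the skin surface.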